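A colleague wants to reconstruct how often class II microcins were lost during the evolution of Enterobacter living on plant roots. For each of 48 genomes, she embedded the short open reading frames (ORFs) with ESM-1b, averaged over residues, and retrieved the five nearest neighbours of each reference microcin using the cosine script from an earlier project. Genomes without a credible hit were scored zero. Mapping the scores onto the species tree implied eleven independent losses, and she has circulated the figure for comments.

The loss count depends on the zeros, and those are not yet trustworthy. When a short, divergent peptide competes with a genome's worth of ORFs, cosine can fail to shortlist it for any reference. Each such miss may appear on the tree as a loss. Lineages with unusual microcins could even look like whole clades that abandoned them.

The essential revision is to rebuild the table using Manhattan distance on unnormalized embeddings. It may work better because it preserves magnitude, though nobody has established that mechanism.

First, take ORFs of 30–150 residues from all six frames of every assembly, so that gene-calling omissions do not become losses too. Mean-pool these and the full-length references, with no subsequent scaling.

Second, order the ORFs by increasing Σ|qᵢ − xᵢ| for each reference q and ORF x. The Euclidean form, √Σ(qᵢ − xᵢ)², is comparable, unless the old script converts vectors to unit length, in which case it simply repeats the cosine result.

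Third, demonstrate recovery. Known microcins added to a complete genome's ORFs should rank among one another's five nearest, not counting themselves. Several hundred background sequences would not expose the weakness. Reports from other labs are mixed and the supporting data are few, so she should verify this on her genomes and hold any other metric or standardization to the same test.

Fourth, display the 50 shortest distances for each reference and select well-separated ORFs that occupy the top two ranks for several of them.

Fifth, screen out false gains, which could be numerous. Candidates should show a double-glycine-type leader of 15–18 residues, hydrophobicity at −4, −7 and −12 from the processing site, and approximately 12–26% glycine. Inspect the flanks for a peptidase-containing ABC exporter and a membrane fusion protein.

Last, search all genomes independently for the exporter. Code those with an exporter but no candidate as uncertain, and assign "not detected" only after the recovery test passes. She can then recount the losses, noting that the presences are still computational predictions.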